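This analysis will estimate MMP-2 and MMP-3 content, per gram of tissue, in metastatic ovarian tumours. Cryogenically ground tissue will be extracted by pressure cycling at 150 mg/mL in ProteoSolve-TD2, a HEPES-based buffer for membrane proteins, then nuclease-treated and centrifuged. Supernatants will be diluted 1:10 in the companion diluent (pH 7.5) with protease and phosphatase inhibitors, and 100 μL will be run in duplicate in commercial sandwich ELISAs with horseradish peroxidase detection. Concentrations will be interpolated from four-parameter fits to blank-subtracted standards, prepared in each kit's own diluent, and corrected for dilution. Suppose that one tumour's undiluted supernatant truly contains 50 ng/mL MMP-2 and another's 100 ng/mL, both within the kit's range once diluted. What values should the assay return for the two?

Your samples and standards sit in different matrices, so the main question is whether residual extraction buffer changes the response. Solubilising agents can weaken antibody binding, and a substantial bias, say 20–30%, would matter for absolute tissue content. Here, though, the extract is diluted tenfold into its companion diluent at pH 7.5. HEPES is benign at that pH, and sandwich ELISAs generally tolerate dilute, mild solubilisers. The full formulation isn't given, but nothing described suggests denaturing conditions during capture, so I would expect any bias to be near ordinary assay error.

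Interference with peroxidase or colour development is less plausible still. In the usual sandwich format, the sample is washed away before the conjugate and substrate act, taking the buffer and inhibitors with it. Protease inhibitors also pose little threat to recognition, since the assay measures immunoreactive protein and does not require MMP activity.

You should therefore get about 5 and 10 ng/mL in the wells, giving about 50 and 100 ng/mL after dilution correction and preserving the twofold difference. Taking 150 mg/mL as 0.15 g of tissue per mL of extract, these correspond to roughly 0.33 and 0.67 μg of extracted MMP-2 per gram. A spike recovery in diluted extract would document the agreement, but I see no reason to change the plan or apply a correction.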